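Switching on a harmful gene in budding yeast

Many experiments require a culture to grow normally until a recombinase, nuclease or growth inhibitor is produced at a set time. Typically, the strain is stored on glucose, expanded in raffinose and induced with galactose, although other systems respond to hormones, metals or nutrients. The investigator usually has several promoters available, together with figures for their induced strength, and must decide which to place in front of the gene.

The deciding property is leak in the medium where cells await induction. Strength is an unreliable guide to it, because a truncation that reduces activation may also impair repression. GALL reaches only about one-fiftieth of induced GAL1 output, yet has clear basal activity in raffinose, where GAL1 is exceptionally tight.

The likely explanation is that Gal80 fully inhibits Gal4 only at two adjacent binding sites, and GALL retains just one of them. Glucose conceals the defect by adding Mig1 repression. GALL thus remains useful for low expression when glucose supplies the off state. For a switch from raffinose, begin with single-copy, full-length GAL1, and curb excess output with a shorter pulse or a destabilized protein.

Other systems need equal scrutiny. Doxycycline control can leak on the order of 1% of induced GAL1, and CUP1 more. Because rankings vary with strain and construct, candidates are best compared in four steps.

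1. Place each promoter before a stable fluorescent protein and confirm single-copy integration. A degron would make faint expression invisible.
2. Record steady-state fluorescence in every medium that precedes induction, subtracting the autofluorescence of reporter-free cells in that medium.
3. Divide each corrected value by the corrected signal of fully induced GAL1, using identical or cross-calibrated reporters. This ratio is the leak.
4. Track induction and shutoff in single cells with a destabilized reporter, and adopt the tightest candidate whose speed, strength and uniformity suffice.

A reporter does not reveal the frequency of rare, irreversible events, so the finished strain needs a functional test. Keep it on glucose, then determine the fraction of affected cells after raffinose growth and in an uninduced culture at the end of the experiment. An unacceptable fraction calls for less time in raffinose or an additional layer of control over the protein's activity.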